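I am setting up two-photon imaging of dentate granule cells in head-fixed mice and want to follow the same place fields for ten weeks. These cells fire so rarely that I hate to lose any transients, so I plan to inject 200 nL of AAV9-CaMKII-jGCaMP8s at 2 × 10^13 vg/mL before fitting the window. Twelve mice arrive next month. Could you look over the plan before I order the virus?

Order GCaMP6f instead. Strong viral expression of jGCaMP8s or GCaMP6s makes granule cells more excitable and can cause generalized seizures, sometimes fatal with jGCaMP8s. GCaMP6f delivered the same way rarely does, and that matters more than the small transients you will lose.

Before committing your twelve mice, pilot several dilutions for all ten weeks with the window fitted, and take the lowest dose that gives usable signals. Record EEG, EMG and video for 24–48 hours weekly in those animals and in GFP controls. Calculate 19–23 Hz power in 5-second windows stepped by 2 seconds, flag excursions above 2–3 standard deviations, and inspect each one.

Do not skip the middle weeks. Seizures typically cluster 6–8 weeks after injection and then mostly subside, and an implant may bring them forward. Short imaging sessions can miss them entirely.

Report any affected mice and analyze their place fields separately. The evidence is limited and does not prove GCaMP6f harmless, so your pilot is the real test of your preparation.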